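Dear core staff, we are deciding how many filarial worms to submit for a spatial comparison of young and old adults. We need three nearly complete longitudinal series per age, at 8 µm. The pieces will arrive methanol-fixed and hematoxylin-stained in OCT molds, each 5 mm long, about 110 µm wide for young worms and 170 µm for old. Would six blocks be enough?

That depends on mounting, because you need long, shallow specimens to coincide with the cutting plane. Casting such things in a mold doesn't guarantee that they lie level, and a given slope takes proportionally more from the thinner ones.

At 1°, a young worm would give about three full-length sections out of thirteen, and an old one ten out of twenty-one. You could lose replicates unevenly and mistake poorer coverage for an effect of age.

We propose re-embedding both groups on OCT that we have already sectioned flat on the chuck. With the head locked and the rotation marked, we'll lay each cold piece, trimmed of old OCT, fully against the bed, freeze it under chilled OCT and reseat the chuck at its mark. RNA appears to tolerate this in fixed worms, but the evidence is slight. Please send your six plus about eight spares, so that we can rehearse and then compare RNA integrity with and without re-embedding, pooling two or three pieces per extraction, before cutting the six.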